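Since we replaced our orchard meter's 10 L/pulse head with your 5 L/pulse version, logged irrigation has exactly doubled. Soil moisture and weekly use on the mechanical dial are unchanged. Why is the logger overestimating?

The logger is almost certainly still multiplying each pulse by 10 L. The new head sends twice as many pulses for the same volume, so the total doubles. Change the scale factor to 5 L/pulse (0.2 pulses per liter), and check for a separate conversion in any dashboard or spreadsheet.

To confirm, run 100 L through on the dial, which should give about 20 pulses. If you get about 40, the input is probably counting both edges of each pulse, so set it to count just one.

Halve the logged volumes between the swap and the fix, keeping a copy of the originals. If an irrigation or fertilizer controller shares that signal, check its setting too.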